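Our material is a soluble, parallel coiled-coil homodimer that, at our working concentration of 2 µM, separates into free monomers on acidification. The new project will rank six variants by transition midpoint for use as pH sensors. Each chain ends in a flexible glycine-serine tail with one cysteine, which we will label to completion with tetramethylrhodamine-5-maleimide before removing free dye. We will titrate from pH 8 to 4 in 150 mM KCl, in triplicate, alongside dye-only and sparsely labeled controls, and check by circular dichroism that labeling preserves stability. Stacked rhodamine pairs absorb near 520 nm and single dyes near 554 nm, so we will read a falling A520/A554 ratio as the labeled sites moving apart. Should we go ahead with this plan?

At 2 µM, rhodamine should give a peak absorbance of roughly 0.1 to 0.3 in a one-centimeter cell, which is enough for a reliable ratio. That ratio reports dye stacking, so what matters is whether stacking follows the association of the chains.

In a parallel homodimer, both tails emerge from the same end. Confining a partner dye within about three nanometers gives an effective concentration near ten millimolar, enough for rhodamines to stack, and the flexible tails let them orient. Once the chains separate, each carries a single dye at micromolar concentration, far below the level needed for appreciable pairing. Since we know acidification yields free monomers, we should get a clear fall in the ratio.

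Could acid change the spectrum directly? Tetramethylrhodamine is largely insensitive to pH over this range, with its carboxyl group protonating mainly below pH 4. Any small drift at the acidic end, or any effect of the neighboring protein, would appear in the dye-only and sparsely labeled controls. Stacking could also help hold the dimer together and lower its midpoint. However, the same dye pair on the same tail should contribute similar energy to every variant, and our circular dichroism comparison already tests for a meaningful change in stability.

The ratio is also not strictly linear in the fraction dissociated, because A554 grows as the pairs separate. If it doubles, the ratio reaches halfway when a third of the chains are free. That displaces the apparent midpoint by a few tenths of a pH unit for a shallow transition and less for a cooperative one. With shared dye spectra and equal concentrations, the displacement runs in the same direction for all six and should largely cancel in a ranking.

None of these concerns calls for changing the design. We can be fairly confident that a falling A520/A554 ratio will report the labeled sites moving apart and rank the variants usefully, so yes, we should go ahead as planned.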